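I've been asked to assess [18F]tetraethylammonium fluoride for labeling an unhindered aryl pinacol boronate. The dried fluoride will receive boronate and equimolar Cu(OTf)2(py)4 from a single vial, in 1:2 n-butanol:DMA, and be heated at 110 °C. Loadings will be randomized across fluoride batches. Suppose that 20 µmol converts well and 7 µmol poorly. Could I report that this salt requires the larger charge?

Batch variation is the obvious objection, but randomizing keeps it from systematically favouring one loading. What I haven't varied is the sequence in which the components meet. Where a mediator benefits from binding one reactant in advance, denying it that chance can create an apparent need for more of the other.

My single vial means that copper never sees fluoride without boronate. With [18F]TBAF, that can cost about half the conversion at low loading, probably because a copper–fluoride complex doesn't get to form first. I can only suspect the same for this salt, but I might be blaming it for a requirement created by our mixing.

I could therefore report the result only for that sequence. To say more, I'll split the reagents, stir copper with the fluoride for 5 minutes at room temperature, and then add 7 µmol of boronate and heat. Replicates will run beside the single-vial version. If order matters here, conversion should rise without extra precursor, and I'll measure the whole loading curve with the pre-stir before quoting a requirement.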